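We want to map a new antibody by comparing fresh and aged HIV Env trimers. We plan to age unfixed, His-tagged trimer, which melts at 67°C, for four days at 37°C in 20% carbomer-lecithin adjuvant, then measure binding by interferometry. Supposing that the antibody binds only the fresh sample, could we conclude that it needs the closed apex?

Your comparison assumes that a long, warm wait in a mixture changes just one thing. Unprotected molecules can go on altering throughout such a wait, in more ways than you intended. Worms warmed in detergent and protease to soften their cuticle also end up with fragmented RNA, probably because nucleases are still working.

Your aged sample may likewise have lost much more than its apex. Antibodies against other sites could fail on it too, so you might assign the wrong epitope.

Carbomer-lecithin at 37°C can abolish detectable binding to even thermostable, unfixed trimers within three days, whereas saponin complexes leave about half after a week. Nobody knows the mechanism, but apex and CD4-binding-site signals vanish together, so a blank on day four cannot separate those sites. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, with a known antibody to each site and a native gel. If both controls fade together, map your antibody by competition on fresh trimer instead.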